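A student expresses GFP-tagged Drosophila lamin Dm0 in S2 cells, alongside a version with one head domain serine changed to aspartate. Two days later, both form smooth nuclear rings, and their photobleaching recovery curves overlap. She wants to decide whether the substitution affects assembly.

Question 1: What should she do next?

She should test both proteins with and without farnesylation, blocking it by changing the CaaX cysteine to serine. Within each background, she should compare mutant with wild type, matching expression and bleached compartment.

Question 2: Why are her two agreeing results insufficient?

The farnesyl anchor can both retain poorly assembled lamin at the rim and restrict its movement, so both readouts can miss the same defect.

Question 3: What would a difference appearing only without farnesylation mean?

It would suggest compensation by the anchor. Evidence for such masking is limited, so she should check assembly with purified protein.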